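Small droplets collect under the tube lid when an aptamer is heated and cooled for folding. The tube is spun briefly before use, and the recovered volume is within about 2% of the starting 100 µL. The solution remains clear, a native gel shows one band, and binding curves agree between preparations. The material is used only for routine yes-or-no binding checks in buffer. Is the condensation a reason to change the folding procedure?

No, keep the procedure as it is. The droplets are water that evaporates from the warm solution and condenses on the cooler lid. The aptamer does not evaporate, so spinning the water back down restores the original concentration.

A volume difference of 2% is comparable to ordinary pipetting error and far too small to affect a yes-or-no binding check. The clear solution, single band and reproducible curves all indicate that folding is consistent.

Just let the tube cool before opening it, and give it a gentle flick along with the spin so that the returned water mixes in evenly.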